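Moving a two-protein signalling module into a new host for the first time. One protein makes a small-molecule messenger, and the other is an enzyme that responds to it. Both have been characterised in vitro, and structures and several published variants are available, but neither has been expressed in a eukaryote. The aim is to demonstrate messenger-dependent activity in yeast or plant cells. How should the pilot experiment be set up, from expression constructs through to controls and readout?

I'd start with transient expression in Nicotiana benthamiana, where mixing Agrobacterium strains lets you test every combination within a week. Yeast is better if you want titration or variant screens, or if plants already make your messenger.

1. Build separate, codon-optimised constructs with small tags on termini that the structures show are free. Check for accidental targeting signals, and make the responder inducible if it could be toxic.
2. Check that the producer's substrate is cytosolic and whether it needs a trigger. If so, supply that or use a published constitutive variant.
3. Test empty vector, each protein alone, both together, and each catalytically dead protein with its active partner. Add a binding-site mutant, testing it alone too, because a sensor domain may also hold the enzyme off, and a mutant published as inactive can be autoactive in your host. Count it as a negative only if it is no more active than unstimulated wild type at similar protein levels and the producer adds nothing.
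4. Infiltrate each strain at OD600 0.3, balancing totals with empty vector. Use at least four plants and rotate patch positions.
5. Sample at 24, 48 and 72 hours for westerns, messenger by LC-MS, and the responder's substrate or product. Treat visible symptoms as supporting evidence.

Success means messenger appears whenever the producer is active, while wild-type responder activity rises above its own baseline only with the intact pair. If the pair is silent, add extract from producer-only leaves to purified responder, alongside a messenger-spiked control, to see which half failed. Try another tag position before changing host.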